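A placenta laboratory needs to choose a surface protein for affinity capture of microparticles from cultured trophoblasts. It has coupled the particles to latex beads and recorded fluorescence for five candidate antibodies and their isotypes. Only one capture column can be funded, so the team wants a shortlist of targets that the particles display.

Candidates are usually ranked against isotypes, which can reward sticky antibodies. Write fluorescence as F = S + M + B, representing specific binding, nonspecific particle binding and bead background. An isotype has its own M, and empty beads have none. Identically processed particles from antigen-negative cells, given the same antibody, approximate M + B. Hence S ≈ F(test) − F(negative). Shortlist targets whose S consistently exceeds variation among negatives.

Because blocking may fail, measure each antibody's B on blocked, empty beads. If it stays high, try staining and washing before coupling, still subtracting matched negatives.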